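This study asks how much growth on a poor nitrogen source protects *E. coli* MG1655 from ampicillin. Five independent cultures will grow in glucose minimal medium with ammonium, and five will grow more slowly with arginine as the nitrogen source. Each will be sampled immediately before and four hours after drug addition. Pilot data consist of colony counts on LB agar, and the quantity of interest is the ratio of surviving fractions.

Colonies on rich agar can represent a very different share of ampicillin survivors in different growth conditions. Fast cultures may be undercounted some fiftyfold and slow cultures hardly at all, which inflates apparent protection. Our primary outcome will therefore use most probable number (MPN) counts.

Washed samples will be restored to their original volume in their own drug-free medium and diluted tenfold in it, in eight series extending to sterile wells. Wells will be protected from evaporation and read until no new ones turn turbid, allowing for lag plus about 28 doublings. Survival will be the posttreatment MPN divided by the pretreatment MPN, both estimated by maximum likelihood. We will report the difference in mean log₁₀ survival, with a confidence interval based on independent cultures.

Every suspension will also be plated, because evidence for the size of the bias is too narrow to supply a correction factor. MPN-to-colony ratios will be reported by condition and should be near one before treatment. Pilot counts will be described only as colony-forming recovery on LB.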